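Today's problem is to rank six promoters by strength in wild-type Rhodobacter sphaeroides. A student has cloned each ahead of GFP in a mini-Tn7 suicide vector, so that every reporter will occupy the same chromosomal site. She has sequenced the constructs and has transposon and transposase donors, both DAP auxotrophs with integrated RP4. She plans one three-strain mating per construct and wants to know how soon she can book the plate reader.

Her booking depends on having six strains, and those matings may give her none. You might think RP4 in both donors settles delivery. Yet adding a separate conjugal helper recovers integrants where the ordinary mix fails, and nobody knows why.

So she should include a DAP-requiring strain carrying pEVS104. With washed cultures at OD600 3, she can start from 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. She pellets these, spots them on antibiotic-free DAP agar at 30°C, and tries both four hours and overnight. Then she plates on selective Sistrom's medium without DAP, including the concentrated remainder.

On the same day, she should begin introducing a pBBR1 plasmid that constitutively expresses tnsABCD into the recipient. Having transposase already present raises recovery substantially, and one such strain serves all six constructs. She grows it under selection, mates in each transposon, and cures the integrants by unselected growth and patching.

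The evidence is thin, so she should measure resistant colonies per viable recipient. She can book the reader once PCR confirms all six junctions.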